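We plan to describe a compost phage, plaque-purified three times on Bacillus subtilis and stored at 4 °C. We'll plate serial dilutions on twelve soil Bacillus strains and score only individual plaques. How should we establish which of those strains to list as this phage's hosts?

Clearing without replication is the usual worry, but individual plaques rule that out. My concern is that a procedure is standing in for evidence that you have one thing. If two agents come through together, a test that either can pass credits their combined abilities to one name.

Your plaques show that something replicated. Any strain infected only by a companion would wrongly lengthen your list.

Three rounds of picking can leave two unrelated phages, possibly because particles stick together or the host releases a prophage. Sequence the assayed stock, assemble de novo and inspect every well-covered contig. Measure many intact particles by electron microscopy, looking for separate size groups. If you find two genomes and two clearly different tails, pair them provisionally by tape measure gene length, since the gene ratio should approximate the tail ratio. Then identify plaques from each susceptible strain by genome-specific PCR, with uninfected lawn as a control. Until then, list the strains as hosts of the lysate, with purity unconfirmed.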